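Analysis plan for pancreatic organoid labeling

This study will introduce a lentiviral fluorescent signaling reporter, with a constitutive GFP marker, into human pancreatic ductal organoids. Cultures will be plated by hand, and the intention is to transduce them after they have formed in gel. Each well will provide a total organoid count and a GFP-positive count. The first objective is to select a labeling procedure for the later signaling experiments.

The conventional procedure would add vector over solid Matrigel and read a low positive fraction as poor susceptibility of the cells. That overlooks the matrix, which prevents nearly all delivery in patient-derived triple-negative breast cancer organoids. In those cultures, a 1:1 composite of Matrigel and 0.5 wt% alginate microgels brings labeling to approximately nine in ten. As this gain is unconfirmed in pancreatic organoids, the composite will enter a pilot as our preferred candidate.

The three arms will be composite, neat Matrigel, and Matrigel diluted with an equal volume of medium. Each will be allowed to set and will then receive the same overnight exposure. Wells without vector will fix the positivity threshold, and a sample transduced in suspension will test whether the cells can be labeled with this stock.

We will report positive organoids divided by all organoids for each well, together with gel integrity. A gel that labels well and holds its shape will be adopted. Should labeling occur only in suspension, transduction will precede embedding. Should every condition fail, we will check the vector and dose.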